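Neutralisation panels are supposed to identify a sheep's infection by which virus its serum inhibits most. I read that antibodies to a swine fever relative can react weakly with genotype 1 swine fever virus, possibly through surface differences, so panels lacking genotype 2 suggest border disease instead.

Similarly, a stain for fruit fly germ cells detects only one species' marker protein. In hybrids, early cells making the other parent's version go unstained and are presumed lost. Both tests are narrower than the conclusions drawn from them.

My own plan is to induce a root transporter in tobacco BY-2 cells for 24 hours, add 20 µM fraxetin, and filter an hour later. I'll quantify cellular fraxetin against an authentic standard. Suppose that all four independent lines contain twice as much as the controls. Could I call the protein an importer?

I too would be drawing a broad conclusion from one form, with the others reading as nothing. My equivalent of the missed antibodies and unstained cells is glycosylated fraxetin, which BY-2 cells quickly build up. In these cells an exporter can deplete that dominant pool and yet raise the free one, by an unproven route. All four lines could point me backwards.

I could therefore report only more free fraxetin. For direction, I'll sum parent and conjugates in both cells and medium, in moles, with fraxin as the glycoside standard. I'll claim import only if recoveries are comparable and my lines hold a larger share of the total than controls, leaving less outside.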